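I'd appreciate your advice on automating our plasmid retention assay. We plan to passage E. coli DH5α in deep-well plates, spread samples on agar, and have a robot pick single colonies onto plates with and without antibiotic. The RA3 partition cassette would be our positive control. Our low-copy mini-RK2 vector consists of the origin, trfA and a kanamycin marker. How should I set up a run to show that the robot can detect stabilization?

Your parts list has no lacIq, and that matters for this positive control. On unstable mini-RK2 in DH5α, RA3 between lac operators is retained about as poorly as the empty vector, in around a tenth of cells after 20 generations. With lacIq on the backbone, expect about two thirds. LacI probably acts as a barrier that keeps ParB from silencing neighboring genes. A robot counts the same cells that you would, so you could end up troubleshooting the instrument over a problem in the construct.

1. Make the vector easy to lose, because ordinary mini-RK2 can be almost fully stable in this strain. Use a trimmed backbone with a weakened trfA promoter plus RK2 korA and korB, leaving out incC. The promoter change is insufficient by itself.

2. Add lacIq to that backbone.

3. Insert the complete RA3 cassette with a symmetric lac operator on each side. Keep the origin, replication genes and kanamycin marker outside the pair.

4. Prepare an empty control that is identical except for the cassette, and give both plasmids replicate wells on every plate.

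5. Grow starters with kanamycin, wash them, and passage in medium containing neither kanamycin nor IPTG. A thousandfold dilution followed by full regrowth is about ten generations.

6. Spread samples on nonselective agar at 0, 20 and 40 generations. Have the robot transfer each colony to both kinds of plate, and divide the number growing on kanamycin by the number growing without it. Score one set by hand as well.

If the empty vector persists, fix the backbone before judging the robot. If manual and robotic counts disagree, adjust the picking. If the counts agree, the empty vector is lost rapidly, and RA3 stays well above it, adopt that pair as the controls for every automated run.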